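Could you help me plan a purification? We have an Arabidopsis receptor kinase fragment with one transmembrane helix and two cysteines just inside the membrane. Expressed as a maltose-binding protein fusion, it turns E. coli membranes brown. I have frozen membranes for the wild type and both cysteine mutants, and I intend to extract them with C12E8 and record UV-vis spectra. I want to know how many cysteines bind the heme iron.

Compare two detergents before counting ligands. Detergent can displace a cysteine while heme stays bound, making the wild type resemble a mutant. Split the wild-type membranes. Purify half in fresh Triton X-100 (1% to solubilize, 0.1% thereafter) and half in dodecyl maltoside (2%, then 0.2%). Blank against matching buffers. Bands near 370 and 450 nm suggest two thiolates. Run your mutants in whichever detergent preserves that pattern, and report both results. Evidence favoring Triton is thin, so let your comparison decide. C12E8 needs the same test, however convenient its UV transparency.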